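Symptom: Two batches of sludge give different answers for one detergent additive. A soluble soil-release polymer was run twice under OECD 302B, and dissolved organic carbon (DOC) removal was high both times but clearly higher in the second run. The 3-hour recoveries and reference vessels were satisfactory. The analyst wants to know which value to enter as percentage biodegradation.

Action: Enter neither. Label both as DOC removal, and state that true biodegradation could be considerably less. Breakdown products can attach to flocs or vessel walls days after a satisfactory early recovery, so even matching runs would leave the question open.

Retest as follows.

1. Aerate fresh sludge overnight and wash it. Combine 200 mg/L solids with 60 mg/L polymer carbon.
2. Seal replicate bottles with pressure sensors and sodium hydroxide traps. Include blank, reference and toxicity bottles. Provide headspace oxygen for the whole dose plus 1–1.3 mg per mg solids.
3. Hold at a steady 22–25 °C in the dark for 28 days, taking starting and finishing DOC from this same set.
4. Subtract blank oxygen uptake and express the remainder as a percentage of theoretical demand, or of measured chemical oxygen demand if the composition is uncertain.

Enter the oxygen result, noting that the procedure has not been ring-tested. Biomass growth explains a modest shortfall against DOC. If the shortfall is large and the result misses 60%, analyse the residues.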